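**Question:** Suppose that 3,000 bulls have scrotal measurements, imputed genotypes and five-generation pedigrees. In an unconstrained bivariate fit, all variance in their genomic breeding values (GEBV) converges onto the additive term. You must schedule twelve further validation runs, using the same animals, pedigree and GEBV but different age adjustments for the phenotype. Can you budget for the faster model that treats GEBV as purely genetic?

**Model answer:** The faster model locks a variance at zero, and any real variation excluded in this way gets pushed into other components. With imputed genotypes, GEBV heritability can be as low as 0.4, and suppressing the residual should then bias accuracy.

That requires some residual variation to displace. Here the unconstrained fit could assign variance to the GEBV residual and assigns none. Changing the phenotype's age adjustment alters neither the GEBV nor the pedigree, so the constraint simply restates an estimate.

Budget for the faster model. Fix the GEBV residual variance near zero and drop the residual covariance in all twelve runs, reporting each accuracy with its standard error and the GEBV heritability.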